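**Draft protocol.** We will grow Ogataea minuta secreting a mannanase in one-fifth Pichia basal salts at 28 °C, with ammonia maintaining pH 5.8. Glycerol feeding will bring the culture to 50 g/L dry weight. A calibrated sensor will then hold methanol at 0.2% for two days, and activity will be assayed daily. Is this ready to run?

**Comments.** Methanol overdose is the usual worry, but the sensor takes care of that.

Less obvious is that a weakened medium must carry a dense culture. When fuel keeps arriving while a supporting nutrient dwindles, the organism gets blamed for the recipe. Yeast evolved in pulping liquor with only cheap minerals can leave xylose uneaten, probably because they stall before selection for its use begins.

Here the vulnerable supply is nitrogen. With less phosphoric acid to neutralize, ammonia leaves a reserve worth only about 12 g/L of cells. Low activity could then be recorded as poor expression.

Pichia in these salts can undergo abrupt proteolysis that consumes the whole product, probably through starvation, even with ammonia on demand. Daily assays may be too late. Whether your yeast does likewise needs checking:

1. Add about 5 g/L ammonium chloride before pH adjustment.
2. Run one unsupplemented pilot alongside.
3. From the glycerol feed onward, measure ammonium every few hours, topping up the supplemented vessel if it heads toward depletion.
4. Compare those samples on reducing gels, and harvest when intact product peaks.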